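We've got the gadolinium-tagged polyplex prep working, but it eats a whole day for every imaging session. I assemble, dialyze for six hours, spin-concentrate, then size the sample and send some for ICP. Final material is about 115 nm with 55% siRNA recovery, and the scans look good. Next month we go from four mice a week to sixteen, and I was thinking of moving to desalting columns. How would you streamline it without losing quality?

I'd first make one larger batch per week with your existing process, since dialyzing four times as much takes little extra work. Columns are reasonable too, but polyplexes can aggregate or stick to the resin, and G-25 won't remove free polymer or siRNA.

1. Keep concentrations and mixing volumes unchanged by assembling four portions and pooling them. Sixteen doses at 55% recovery need about 35 doses of input, allowing 20% spare.
2. Dialyze in parallel cassettes, overnight at 4 °C if a trial shows the size holds.
3. Test refrigerated material on days 0, 3 and 7 for size, siRNA retention and T1. If it drifts, group the scans over two days.
4. Split one batch between dialysis and spin desalting columns, which dilute less than gravity columns and may let you skip concentrating. Equilibrate with your current final buffer, since a change in salt can cause aggregation. If a second, larger population appears after the column, try a 0.22 µm PVDF filter. Most 115 nm particles should pass, but check recovery, dose from the filtrate and confirm it carries enough gadolinium for imaging.
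5. Switch if three runs give sizes within about 10% of 115 nm, with comparable PDI, recovery and gadolinium to siRNA ratio. Check an ultrafiltrate for free gadolinium, then confirm biodistribution in two or three mice.
6. Size the final material every dosing day, but send ICP samples together, using siRNA content and a quick T1 measurement in the meantime.

If columns lose too much, try three dilution and concentration cycles in your existing spin concentrator, without going beyond your usual final concentration.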